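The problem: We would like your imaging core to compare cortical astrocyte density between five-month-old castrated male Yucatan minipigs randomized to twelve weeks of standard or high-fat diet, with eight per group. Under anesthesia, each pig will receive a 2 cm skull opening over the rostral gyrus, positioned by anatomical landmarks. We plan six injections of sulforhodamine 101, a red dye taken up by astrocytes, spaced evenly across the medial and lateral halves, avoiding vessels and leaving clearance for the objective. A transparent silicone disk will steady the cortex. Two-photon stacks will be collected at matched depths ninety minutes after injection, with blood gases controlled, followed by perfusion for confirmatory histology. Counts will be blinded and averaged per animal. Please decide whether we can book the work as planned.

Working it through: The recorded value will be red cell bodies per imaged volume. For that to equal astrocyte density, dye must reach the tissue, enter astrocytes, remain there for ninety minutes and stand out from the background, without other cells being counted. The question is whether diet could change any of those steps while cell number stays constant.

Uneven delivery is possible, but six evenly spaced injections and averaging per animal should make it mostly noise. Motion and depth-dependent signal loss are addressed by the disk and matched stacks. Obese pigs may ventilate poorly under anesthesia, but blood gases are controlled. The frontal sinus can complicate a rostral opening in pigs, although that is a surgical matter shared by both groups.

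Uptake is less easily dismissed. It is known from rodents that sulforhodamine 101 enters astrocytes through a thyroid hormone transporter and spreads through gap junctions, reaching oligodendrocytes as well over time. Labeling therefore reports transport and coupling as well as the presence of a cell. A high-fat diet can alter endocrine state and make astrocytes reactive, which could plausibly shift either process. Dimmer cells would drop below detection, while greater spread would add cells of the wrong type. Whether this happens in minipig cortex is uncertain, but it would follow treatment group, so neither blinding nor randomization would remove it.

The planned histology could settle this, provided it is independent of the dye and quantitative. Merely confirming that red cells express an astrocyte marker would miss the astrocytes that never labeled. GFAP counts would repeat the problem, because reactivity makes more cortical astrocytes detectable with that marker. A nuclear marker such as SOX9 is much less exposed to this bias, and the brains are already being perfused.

Choosing that stain is an ordinary detail of the confirmation already proposed. The plan thus has a dye-independent check in every animal, and a merely possible effect of diet on uptake does not justify changing the primary measurement.

One physical condition remains, which is that the injected cortex must still lie under the opening when the stacks are taken. In a young pig, skull growth or healing tissue could obscure sites near the rim if imaging came weeks after surgery. The stated interval is ninety minutes, and perfusion follows directly. Whatever growth occurs during the diet is complete before the opening is positioned, and no meaningful remodeling can occur between injection and imaging. With vessels avoided and clearance left for the objective, the lateral sites should be as usable as the medial ones. There is no need to cluster them or widen the opening.

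Randomization, matched depths, blinded counting and the use of the pig as the unit of analysis make this a sound comparison, although eight per group may leave a small difference unresolved. The work can be booked as planned, keeping the six injections spread across both halves and the histology as confirmation.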